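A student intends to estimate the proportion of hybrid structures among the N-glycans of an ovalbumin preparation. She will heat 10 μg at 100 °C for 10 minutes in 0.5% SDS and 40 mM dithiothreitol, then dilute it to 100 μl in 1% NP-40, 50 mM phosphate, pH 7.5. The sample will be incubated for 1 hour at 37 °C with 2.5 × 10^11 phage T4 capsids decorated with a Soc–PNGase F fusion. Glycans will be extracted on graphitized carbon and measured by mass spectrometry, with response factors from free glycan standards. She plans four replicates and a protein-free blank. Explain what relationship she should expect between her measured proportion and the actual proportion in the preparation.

PNGase F releases an N-glycan by cleaving the bond between the innermost GlcNAc and asparagine. It accepts high-mannose, hybrid and complex structures, provided they lack core α1,3-fucose, which hen glycans do. Its main obstacle is protein folding. Boiling in SDS and dithiothreitol removes that obstacle, and the excess NP-40 then protects the enzyme from the SDS.

Could mounting the enzyme on a capsid favour some glycans over others? That would require the classes to differ in accessibility and the digestion to stop well short of completion. Here, Soc holds the enzyme on the outer surface, and the substrate is a flexible, unfolded chain that diffuses to it. Ovalbumin's hybrid and high-mannose glycans are similar in size and occupy the same site, so any hindrance should affect them much alike. Enzyme is also plentiful. Ten micrograms of ovalbumin is roughly 220 pmol, while the capsids, with about 870 Soc sites each, could carry roughly 360 pmol of enzyme. Even at one-tenth occupancy, each enzyme would need only about six turnovers in the hour. Tethering is therefore very unlikely to skew the released pool.

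The response factors correct for differences in ionization, and the blank reveals background from the reagents. She should expect her measured hybrid proportion to match the actual proportion in the preparation closely, within ordinary analytical error, with the four replicates showing its precision.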